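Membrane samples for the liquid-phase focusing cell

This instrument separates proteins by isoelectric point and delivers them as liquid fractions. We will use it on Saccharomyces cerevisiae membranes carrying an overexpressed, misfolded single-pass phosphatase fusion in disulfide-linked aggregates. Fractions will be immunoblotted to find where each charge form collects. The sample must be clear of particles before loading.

Dissolve the membranes directly in complete reducing focusing buffer, with no Triton X-100 wash beforehand.

1. Start from fresh, unwashed membranes. Their aggregates are almost fully extractable. Washing with 1% Triton, including a high-salt round, creates larger aggregates that the buffer leaves undissolved, so the clearing spin would remove your fusion.
2. If host protein must be reduced, rinse only with 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Aggregates do not grow in washes lacking detergent.
3. Resuspend in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Denaturants alone cannot break the disulfide links, so confirm that the DTT has been added.
4. Centrifuge for 45 minutes at 16,000 × g and 20°C to remove particles. Save the pellet for blotting, which helps distinguish failed extraction from poor focusing.
5. Load the supernatant. Do not substitute a resistant pellet rescued with reductant and 4% SDS or 6 M guanidine hydrochloride, because both solvents disrupt focusing. Replace such a sample with an extract of fresh membranes.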